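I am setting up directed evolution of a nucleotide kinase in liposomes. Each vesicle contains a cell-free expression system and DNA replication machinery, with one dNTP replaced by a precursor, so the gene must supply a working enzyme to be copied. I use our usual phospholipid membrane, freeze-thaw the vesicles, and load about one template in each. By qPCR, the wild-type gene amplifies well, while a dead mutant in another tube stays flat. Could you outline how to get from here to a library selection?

Add about 30 mol% cholesterol to your membrane, and test your two controls together. Controls in separate tubes cannot reveal whether producers feed their neighbors. Nucleotides can apparently escape a membrane that supports expression and replication, despite their charge, so a dead gene may be copied even when it has a vesicle to itself.

1. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. Cholesterol tightens packing and lowers permeability. Prepare your usual membrane too.

2. With each membrane, encapsulate wild-type and dead templates separately. Premixing the DNA would leave you unable to distinguish shared product from shared vesicles.

3. After the last thaw, mix portions of the two populations 1:1. Incubate the mixture and each population alone, in replicate, with DNase outside.

4. Use template-specific qPCR to calculate amplification as A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. Enrichment is A_active/A_inactive in the mixture. If the dead gene amplifies more there than alone, it is being cross-fed.

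5. Choose the membrane with the best enrichment that still yields enough active DNA to recover. If cross-feeding remains high, try sequestering or diluting escaped product, and retest.

6. Confirm enrichment with templates mixed before encapsulation. If it drops, suspect co-encapsulation and lower the DNA concentration.

7. Move to the library and plan several rounds, since each multiplies the active-to-inactive ratio by roughly the enrichment factor.

Expect cholesterol to suppress cross-feeding only partly. The evidence is limited to one enzyme and one cholesterol level, and leakage is inferred from replication. Treat 30% as a starting point and let your own mixture decide.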